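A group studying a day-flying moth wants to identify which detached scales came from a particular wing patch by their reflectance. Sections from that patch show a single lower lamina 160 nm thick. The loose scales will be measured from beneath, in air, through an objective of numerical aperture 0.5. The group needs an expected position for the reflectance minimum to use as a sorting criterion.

The usual approach inserts sectioned thickness into an ideal film model, which in butterfly scales gets the shape right but puts features too far toward the blue.

Light returning from the far face travels an extra optical path of 2nd·cosθ, for index n, thickness d and internal angle θ. One reflection reverses phase, so minima occur at λ = 2nd·cosθ/m, with m an integer. Taking n = 1.56 and m = 1 gives 499 nm, or about 487 nm through this objective.

Butterfly laminae, however, behave as though 20–25 nm thicker, moving features 40–80 nm redward. Tilt cannot supply this, since 160 × (1 − cos 5°) is under 1 nm. Subtracting metal coating reduces d, which goes the wrong way. The missing term must therefore be empirical: expected wavelength = ideal wavelength + Δ. Starting with Δ = 40–80 nm gives roughly 525–565 nm.

Evidence across laboratories is mixed, and moths may differ. Before sorting, estimate Δ as the mean measured-minus-calculated position for sectioned scales of several thicknesses, then test it on fresh specimens.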